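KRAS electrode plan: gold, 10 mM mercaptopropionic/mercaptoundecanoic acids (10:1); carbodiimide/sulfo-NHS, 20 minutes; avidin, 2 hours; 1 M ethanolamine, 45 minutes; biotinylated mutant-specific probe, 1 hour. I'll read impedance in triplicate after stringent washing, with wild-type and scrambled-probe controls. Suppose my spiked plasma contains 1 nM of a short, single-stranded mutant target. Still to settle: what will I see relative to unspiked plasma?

I'll follow the target from the tube onward. In plasma, some could bind proteins or be trimmed by nucleases. That could matter after hours in warm plasma, but a fresh spike and short incubation should leave plenty, especially with EDTA. At 1 nM, an assumed 100 microlitres holds about 60 billion copies, so modest losses are tolerable. Being short and single-stranded, the target has no partner strand to reanneal with.

Next it must find a working probe. Could coupling and blocking have buried the sites? Some avidin pockets will be obstructed, but each molecule has four, and I would have to lose most of them to lose the signal. Ethanolamine is small, and the probe goes on afterwards by its biotin, escaping the coupling chemistry. Avidin also spaces the probes apart, so I expect adequate access.

At the surface, positively charged avidin could hold DNA and plasma proteins nonspecifically. Unspiked plasma shares the protein background, stringent washing removes most loosely held DNA, and my scrambled probe reveals what remains. Matched duplexes should survive a wash set below their melting temperature. They add negative charge, which hinders an anionic redox reporter, while the mostly short-chain monolayer still allows electron transfer.

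Assuming I read in ferri/ferrocyanide, I expect higher charge-transfer resistance than with unspiked plasma, seen as a wider Nyquist semicircle. The scrambled probe should stay near the plasma background, and wild-type target should give a smaller rise than mutant. The size of the increase needs calibration, but the plan should work as written.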